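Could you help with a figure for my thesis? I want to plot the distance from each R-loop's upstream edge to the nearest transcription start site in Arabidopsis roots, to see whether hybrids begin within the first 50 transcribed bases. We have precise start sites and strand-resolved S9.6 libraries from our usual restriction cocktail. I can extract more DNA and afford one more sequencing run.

Use that run, because your present distances would largely reflect restriction-site positions.

1. Treat fresh DNA with mung bean nuclease (5 U, 100 µl, 37 °C, overnight). It digests the unpaired strand and severs the junctions while keeping hybrids recoverable. S1 is no replacement, since it can displace the very edges you are measuring and distort the stranded map.
2. Extract with phenol-chloroform, shear to about 250 bp, immunoprecipitate and make single-stranded libraries.
3. Measure distances from stacked read starts.

Fine-scale accuracy has had little validation, so include a synthetic substrate with a known boundary.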